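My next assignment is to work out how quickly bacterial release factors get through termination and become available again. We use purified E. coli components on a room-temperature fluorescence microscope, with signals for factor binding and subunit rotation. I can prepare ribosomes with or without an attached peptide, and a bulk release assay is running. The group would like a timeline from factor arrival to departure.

Rebinding events would be easiest to collect, but they would miss the longest part of my timeline. A first termination apparently requires slow activation before rotation, regardless of RF3. Adding half a second for peptide release cannot restore that missing time. With RF1 and very short peptides, I should allow about 30 s at 20°C but only about 1 s at 30°C, so I need a controlled stage temperature.

I'll therefore start from peptidyl-tRNA complexes, leave out recycling factor, and sort first arrivals from repeats. Six minutes at 10 frames per second, with dye lifetimes around 300 s, should capture both the long wait and the quick departure.

Next I'll titrate RF3 upward from zero. First arrivals should plateau at 1/ka + 1/k3, the activation time plus the RF3-driven rotation time. Timing rotation from productive binding of labeled RF3 gives me 1/k3 to subtract.

My full timeline should roughly equal active RF1 divided by the initial bulk release rate, with excess complexes and saturating RF3. Evidence is thin for RF2, long peptides and different stop codons, so I'll time those directly.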